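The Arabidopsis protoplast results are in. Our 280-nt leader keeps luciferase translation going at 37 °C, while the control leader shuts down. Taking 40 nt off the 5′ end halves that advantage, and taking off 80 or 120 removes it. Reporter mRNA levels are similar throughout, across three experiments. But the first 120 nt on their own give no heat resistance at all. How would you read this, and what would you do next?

The first 120 nt aren't sufficient, and similar mRNA levels point to translation. Most likely the element extends past nucleotide 120 or pairs with a downstream region. Alternatively, it may need a minimum distance from the start codon. Those 120 nt could even be dispensable, if all three cuts leave part of a structure that disrupts a downstream element.

Next I'd predict the fold and make deeper 5′ cuts that remove whole domains. If activity returns, set the boundary from the shortest active construct. In parallel, keep the 5′ end intact and truncate from the 3′ side, leaving about 160, 200 and 240 nt. Include two full-length controls, replacing either the first 120 or the last 160 nt with neutral, AUG-free sequence, to separate sequence from spacing. Compare each construct's 37 °C response with its own normal-temperature baseline.

Then scan the shortest active leader with 15 to 20 nt substitutions. If two separate regions matter and are predicted to pair, test that with disrupting and compensatory mutations.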